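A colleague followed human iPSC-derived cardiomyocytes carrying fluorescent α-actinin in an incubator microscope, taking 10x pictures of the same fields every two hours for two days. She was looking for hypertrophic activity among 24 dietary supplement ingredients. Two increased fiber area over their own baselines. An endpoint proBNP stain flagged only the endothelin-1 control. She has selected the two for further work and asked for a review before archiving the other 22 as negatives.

The 22 should be recorded as unresolved. Frequent pictures cannot reveal a response that leaves the measured features unchanged, and these cells can triple their NPPA or NPPB mRNA without a detectable shift in shape or proBNP. Even endothelin-1 may lower fiber area. Its successful stain shows only that a very strong stimulus is visible.

The essential repair is to take all 24 ingredients into quantitative PCR. Expose cultures aged 30 days or older to nontoxic doses for 24 hours in serum-free medium, ideally across four or five differentiations. Include vehicle, endothelin-1 and a milder comparator, 10 nM bryostatin-1. Normalize both genes to the mean Cq of ACTB and 18S, and express them against vehicle as 2^−ΔΔCq.

Archive an ingredient only when both positive controls register and each gene's confidence interval, calculated across differentiations, lies wholly below a threshold derived from vehicle spread. Retest those that straddle it.

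Little is known about how this varies between lines, so film the bryostatin-1 wells to check this reporter. Any claim of growth will still need size measurements.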